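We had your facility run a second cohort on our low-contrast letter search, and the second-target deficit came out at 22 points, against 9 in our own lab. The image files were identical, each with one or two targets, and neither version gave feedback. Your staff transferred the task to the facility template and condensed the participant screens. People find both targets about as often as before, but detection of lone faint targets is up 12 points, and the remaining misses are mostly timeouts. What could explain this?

Most likely, our condensed screens now promise a target, for example by shortening "zero, one or two targets" to "one or two". Without feedback, that keeps people searching until their first find but leaves them free to stop afterward. Lone faint targets get found more often and the remaining misses become timeouts, while finding both is unchanged. The 12-point rise accounts for nearly all of the 13-point increase, so it is the baseline that moved.

Alternatively, the template may disable the finish key until something is clicked, or use a different time limit. A display that makes faint letters more visible is less likely, since that should help with second targets too.

The quickest check is to run both versions side by side, compare the wording, and try ending a trial without clicking. Then compare lone faint-target trials across cohorts. Extra hits arriving late, with voluntary quits disappearing, point to persistence. More early hits point to visibility, in which case we should match luminance, contrast and letter size.

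We should restore your exact instructions, finish rule and deadline, checking that every screen leaves zero targets possible, then test about ten people to see whether early quits return. Keep the cohorts separate meanwhile, and report each one's wording and its single-target and dual-target accuracy, so the 22 points isn't read as poorer second-target detection. If the cause remains unclear, randomizing participants between both versions on our equipment will separate the task from the site.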